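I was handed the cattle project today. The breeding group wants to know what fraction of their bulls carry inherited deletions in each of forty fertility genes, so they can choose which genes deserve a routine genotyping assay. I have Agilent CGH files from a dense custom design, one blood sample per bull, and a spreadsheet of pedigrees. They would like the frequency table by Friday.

My frequencies depend on catching deletions only a few probes wide. Those often barely pass ADM-2 at 6, whereas a long baseline sag can pass 8. Tightening might therefore cost me half the real deletions and still leave false carriers.

I'll use 6, without Fuzzy Zero, allowing two-probe calls with means below −0.3. Next I'll demand that a third of the probes reach −0.8, or two out of three for three-probe calls. I'll read every trace before counting. That cutoff isn't well established, so I'll check that small qPCR-confirmed deletions survive it.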